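A neutral video is meant to show how people feel when nothing has been done to make them dissociate. Watched alone under low lighting, however, it increases detachment, so a deliberate induction such as mirror gazing seems to add less than it really does.

Blank artificial saliva is likewise meant to show how oral cells behave without a test product. Yet even a salts-only recipe can drive up the inflammatory signal IL-8 in monolayers, by an unknown route. Both baselines are displaced towards the expected response.

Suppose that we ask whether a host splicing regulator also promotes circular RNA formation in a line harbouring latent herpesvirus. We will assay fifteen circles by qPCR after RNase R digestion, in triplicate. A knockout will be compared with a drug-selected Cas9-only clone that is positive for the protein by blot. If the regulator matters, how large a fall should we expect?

The sole comparator has undergone its own manipulation, and any shift that this causes towards the knockout is deducted from the answer.

| Treatment | Comparator | Possible hidden shift |
|---|---|---|
| Mirror gazing | Video | Already detached |
| Product extract | Blank saliva | Already releasing IL-8 |
| Knockout | Selected clone | Already short of regulator |

The cases share arithmetic, with no common mechanism implied. A low-expressing clone would give a smaller fall, perhaps detectable only for the most sensitive circles.

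The size therefore cannot be predicted from a positive blot. Cas9 controls can retain both band and essential function at a small fraction of parental expression, although evidence is limited to one line. Quantify several controls against a parental dilution series, use those near the parental level, and assay the circles in parental cells too. While the level is unknown, report an unchanged circle only as not differing between these clones.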